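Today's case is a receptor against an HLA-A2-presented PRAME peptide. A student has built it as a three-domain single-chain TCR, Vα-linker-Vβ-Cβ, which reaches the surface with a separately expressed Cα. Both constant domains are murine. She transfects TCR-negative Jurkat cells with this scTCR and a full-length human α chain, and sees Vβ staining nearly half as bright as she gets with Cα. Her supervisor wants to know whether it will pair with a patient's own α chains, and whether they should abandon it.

Most people would take that staining as grounds for rejection. But her α chain had no other partner, and almost any lone α will rescue such a construct. In a patient's engineered T cell, β captures α while Cα competes for the scTCR. Adding β alone can lower the signal severalfold, so judge what survives competition.

First, make a silenced copy with a CDR3α point mutation. Check that, with Cα, it reaches the surface but binds no multimer. If intact parental α restores binding, its Vα has replaced the construct's own, which could create new specificities. The unsilenced version cannot prove this, because it also binds by merely borrowing Cα.

Now run both versions five ways: (1) alone, (2) with Cα, (3) with α, (4) with α and full-length β, and (5) with α and Cα, with and without β. Try parental α and several unrelated human ones, since they compete unequally. Avoid murinized α, which exaggerates pairing. Take a nonparental β from another Vβ family.

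Stain for the construct's Vβ and with cognate multimer. CD3 cannot reveal mispairing once ordinary receptors form, nor can Vβ once Cα is present. From Vβ fluorescence, calculate (mixture 4 − mixture 1)/(mixture 2 − mixture 1). You want a low value, little restored binding, and strong unsilenced binding in mixture 5. The index has no validated cutoff, so compare differences with replicate scatter.

Then give primary T cells the silenced copy plus parental α, using silenced copy plus Cα as background, because cell lines can miss residual replacement. Test function with titrated peptide and naturally processed antigen, since saturating peptide magnifies the effect.

If mispairing persists, try a disulfide between Vα and the linker's C-terminal end before giving up. It can curb replacement, though Cα borrowing remains. The evidence here is thin, and establishes nothing about clinical safety or CD3ζ fusions.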